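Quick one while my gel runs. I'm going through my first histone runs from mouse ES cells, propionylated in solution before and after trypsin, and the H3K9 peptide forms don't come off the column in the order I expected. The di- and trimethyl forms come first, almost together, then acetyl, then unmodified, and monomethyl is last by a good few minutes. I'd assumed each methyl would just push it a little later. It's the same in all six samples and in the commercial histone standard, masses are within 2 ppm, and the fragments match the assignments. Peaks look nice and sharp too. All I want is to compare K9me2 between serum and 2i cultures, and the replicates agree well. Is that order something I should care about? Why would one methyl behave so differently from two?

That's the expected order for propionylated histones, and nothing needs fixing.

The column is mostly responding to whether K9 picked up a propionyl group. Unmodified lysine does, which removes its charge and makes the peptide more hydrophobic. Monomethyl lysine still has a replaceable hydrogen on its nitrogen, so it ends up with both a propionyl and a methyl and elutes last. Dimethyl and trimethyl lysine can't be propionylated, so they stay positively charged and come off early, almost together. Acetyl lysine is neutral but one carbon shorter than propionyl lysine, which puts it just ahead of the unmodified form.

Go ahead with serum versus 2i. Divide the K9me2 area by the summed areas of all forms of that peptide, using the same charge states throughout. The peptide also carries K14, so count K9me2 both with and without K14 acetylation. Overlap with K9me3 is harmless because their masses differ. The forms ionize differently, so report the result as relative abundance rather than absolute occupancy.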